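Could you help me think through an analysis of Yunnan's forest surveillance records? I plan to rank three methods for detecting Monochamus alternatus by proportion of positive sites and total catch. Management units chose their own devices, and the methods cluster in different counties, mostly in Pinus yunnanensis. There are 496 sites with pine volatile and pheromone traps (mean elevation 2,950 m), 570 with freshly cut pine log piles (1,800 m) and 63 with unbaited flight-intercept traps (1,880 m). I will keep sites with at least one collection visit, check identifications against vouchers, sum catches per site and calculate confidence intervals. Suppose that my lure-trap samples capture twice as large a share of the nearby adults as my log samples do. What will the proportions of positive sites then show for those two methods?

A site scores positive only if beetles are present and one is caught. Your lure sites average 1,150 m higher, making them roughly 7°C cooler. Monochamus alternatus needs warmth to develop: 1,800 m in Yunnan is suitable, whereas near 2,950 m it should be scarce or absent, even among host pines. Doubling capture efficiency at most roughly doubles the chance of detection, and achieves nothing where there are no beetles. Confidence intervals will not remove this bias, so ranking the methods requires comparable sites at overlapping elevations, ideally with devices paired. Your lure traps will very probably show a lower proportion of positive sites than the logs, despite being twice as efficient.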